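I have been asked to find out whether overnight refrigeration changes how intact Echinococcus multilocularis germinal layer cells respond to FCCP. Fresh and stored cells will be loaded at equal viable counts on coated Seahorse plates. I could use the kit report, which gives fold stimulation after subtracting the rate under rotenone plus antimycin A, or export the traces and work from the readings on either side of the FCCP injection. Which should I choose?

Cell death in the refrigerator is the obvious worry, but loading equal viable counts covers that.

What bothers me is that one option treats whatever survives a blocker as irrelevant. That holds only if the blocker shuts the process down. If it doesn't, I throw away the process along with the background. Here I would be dividing by almost nothing, and could mistake a meaningless ratio for a storage effect.

These cells can indeed show no fall with rotenone plus antimycin A, even though FCCP raises their oxygen consumption and depolarizes their mitochondria. The leftover rate is thus not necessarily non-mitochondrial. The reason is unknown and the evidence is from one laboratory, so I'll pilot the inhibitors against vehicle, with mammalian cells as a stock check.

Unless both groups give a clear plateau, I'll use the exported traces. After 1.5 µM oligomycin, I'll titrate FCCP from 0.05 to 1.6 µM in each group, alongside DMSO wells, and calculate (after − before) / before for every well. Then I'll confirm that FCCP dims the membrane potential dye TMRE in both fresh and stored cells.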